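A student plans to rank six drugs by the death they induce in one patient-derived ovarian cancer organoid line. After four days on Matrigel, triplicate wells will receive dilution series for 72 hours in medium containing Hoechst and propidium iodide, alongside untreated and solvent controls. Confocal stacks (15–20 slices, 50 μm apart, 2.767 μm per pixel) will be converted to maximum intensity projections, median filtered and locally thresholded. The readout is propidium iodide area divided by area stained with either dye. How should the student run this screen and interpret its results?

A projection can superimpose dead and live cells, so this ratio measures stained area and can overstate the fraction of cells killed. However, every drug is tested on the same line with identical imaging, and more death still gives more propidium iodide area. Overlap should shift the values while preserving all but close rankings.

The student should proceed, keeping acquisition and threshold settings constant, matching solvent concentrations and distributing treatments across the plate. They should correct for solvent-control death, fit dose–response curves and rank by area under the curve over comparable concentration ranges, reporting half-maximal concentrations where reached. Higher curves indicate more killing in this line at 72 hours, with differences within replicate variation counted as ties.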